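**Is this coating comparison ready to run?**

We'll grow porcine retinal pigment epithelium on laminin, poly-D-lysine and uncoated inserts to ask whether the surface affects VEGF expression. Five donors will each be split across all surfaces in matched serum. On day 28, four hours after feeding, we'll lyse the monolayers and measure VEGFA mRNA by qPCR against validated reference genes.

**Best answer**

Donor variation would be most people's objection, but your split design lets you compare within each animal.

VEGF, coatings and four hours do recall a known problem. A molecule that must cross a layer before being sampled may be undercounted. That is one proposed reason why short-term basal:apical VEGF ratios can make polarized cells on coatings look unpolarized.

However, that requires a secreted molecule travelling into the medium. Your transcript is extracted straight from the cells, so neither retention beneath them nor clearance above them enters its recovery. Run the plan as written, normalize to your reference genes, and compare expression between surfaces with donors paired.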